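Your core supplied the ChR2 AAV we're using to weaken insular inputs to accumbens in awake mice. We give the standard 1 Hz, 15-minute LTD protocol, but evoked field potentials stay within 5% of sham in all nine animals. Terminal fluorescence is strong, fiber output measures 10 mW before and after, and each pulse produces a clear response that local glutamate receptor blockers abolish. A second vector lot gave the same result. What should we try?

I'd change the induction protocol. Your controls show that the vector and light delivery work and that the response is synaptic. Slice protocols such as 1 Hz work in some awake preparations and do essentially nothing in others, so each needs testing against sham at your input. In order, I would try the following.

1. Switch to 10 to 12 Hz for ten minutes, with 2 to 5 ms pulses at the terminals. This range engages mGluR-dependent LTD at several accumbens inputs, though it needs validating for insula. Record 20 to 30 minutes of stable baseline and at least an hour afterward, then retest at 24 hours to distinguish lasting depression from transient depletion. Watch for afterdischarges, since terminal stimulation can activate cortex antidromically.

2. In that same session, check your test intensity. If you also test at 10 mW, a near-maximal response could conceal depression. Run an input-output curve and test at 40 to 50% of maximum every 30 seconds, keeping the higher power for induction. Measure only the blocker-sensitive component.

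3. If you need 1 Hz, try three bouts about ten minutes apart, or repeat it daily. Habituate the mice well and compare quiet waking periods, because stress and arousal affect both plasticity and response size.

4. Consider the animals' history. Low-frequency stimulation sometimes reverses prior potentiation while doing little to naive synapses. If your question involves alcohol, drugs or learning, pilot it after that exposure.

The quickest comparison is a crossover in your existing mice, giving sham, 1 Hz and 10 to 12 Hz several days apart, all with half-maximal test pulses. Confirm that responses have returned to baseline before each session. If both frequencies fail, consider piloting five minutes at 60 Hz, stopping if afterdischarges appear. Delivered in cortex, this can depress orbitofrontal responses in dorsomedial striatum, but it may not carry over to your pathway, and ChR2 follows that rate poorly.

If nothing works, test the protocols in slices with identified D1 and D2 neurons, since fields can hide opposing changes. If you only need to reduce this input during behavior, terminal inhibition with eOPN3, or hM4Di with local agonist, is more direct, although neither is a model of LTD.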